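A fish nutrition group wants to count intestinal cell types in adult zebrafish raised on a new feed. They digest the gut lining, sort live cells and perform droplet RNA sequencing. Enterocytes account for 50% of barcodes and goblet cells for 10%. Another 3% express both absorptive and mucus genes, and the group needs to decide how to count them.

A barcode reports everything in its droplet. Suppose a fraction d of barcodes holds two cells. Under random pairing, types A and B combine in either order, giving fAB ≈ 2 × d × fA × fB. Hence d ≈ 0.03 / (2 × 0.50 × 0.10), or 30%, although preferential pairing inflates this estimate.

Chance loading usually contributes under 10%. However, goblet cells are joined to enterocytes, and pairs surviving digestion and sorting add to d regardless of loading. The platform's figure therefore cannot exclude doublets.

The tests follow from what a pair contains. Two cells should yield more UMIs and genes than either parent, with no unique markers. Their profile should approximate S = (A + B) / 2, where A and B are the parents' mean normalized profiles. Within each sample, look for a correlation with S of at least 0.99, a working threshold, that beats either parent alone. DoubletFinder calls should also concentrate there (20% expected, pN = 0.25, pK swept).

Keep proliferating clusters, and exclude this one as putative doublets only if all four predictions hold. Otherwise, seek in situ confirmation before naming it.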